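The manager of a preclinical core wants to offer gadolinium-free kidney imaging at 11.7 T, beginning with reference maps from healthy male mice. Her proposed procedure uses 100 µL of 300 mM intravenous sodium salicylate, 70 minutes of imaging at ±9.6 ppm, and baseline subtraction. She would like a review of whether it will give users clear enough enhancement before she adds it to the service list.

The acquisition is suitable, but users would get about three times the kidney contrast from equimolar aspirin DL-lysine. Aspirin needs converting to salicylate before it gives any signal, yet the peak still falls at 30–40 minutes, so bookings need be no longer. The benefit may not extend to other organs or doses, and such requests should begin with a direct comparison of formulations. Include toxicity monitoring, because tolerability at roughly 240 mg/kg of aspirin is unproven. Revise the kidney procedure to specify 100 µL of 300 mM aspirin DL-lysine.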